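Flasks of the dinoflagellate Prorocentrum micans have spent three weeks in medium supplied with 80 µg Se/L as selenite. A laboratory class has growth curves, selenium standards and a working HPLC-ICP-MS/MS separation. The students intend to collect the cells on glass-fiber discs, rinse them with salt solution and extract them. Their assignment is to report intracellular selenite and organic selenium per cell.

**1. Why would their plan give a misleading answer?**

Selenite from outside the cells would enter the extract, raising the apparent internal amount and lowering the organic fraction. The discs are a serious problem, since glass-fiber harvesting can leave severalfold more selenite than centrifugation, even after thorough washing. The salt rinse also falls short. It dilutes leftover medium but can leave selenite attached to cells. Repeated centrifugal washing removes much of the carryover, and phosphate removes more, probably by competing for binding sites, while organic selenium is largely retained.

**2. What should they do at the bench?**

They should first prepare an ice-cold solution of 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, adjusted to pH 7.5. Calcium and magnesium are left out to prevent phosphate precipitates. Next they pellet the culture for 20 minutes at 5,700 × g and 4 °C. They suspend the pellet in the solution in a 5 mL tube, centrifuge for 10 minutes at 3,800 × g and 4 °C, and draw off the supernatant. They do this three times altogether, with phosphate every time, and put the final pellet straight into liquid nitrogen.

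**3. How will they know that it worked?**

The recipe has a narrow evidence base and may not be optimal, so they should divide one pooled culture and try one, two and three washes, both with and without phosphate. They then measure each species per cell in the extracts, using standard addition to check selenite. A selenium-free saline rinse cannot show what remains bound.

Selenite should approach a floor while organic peaks stay level. If it keeps dropping, they should try a fourth wash. If organic peaks drop too, cells may be leaking or getting lost, and salinity or centrifugal force needs adjusting. What remains is called putative, wash-resistant selenite, because neither its identity nor its location has been proved.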